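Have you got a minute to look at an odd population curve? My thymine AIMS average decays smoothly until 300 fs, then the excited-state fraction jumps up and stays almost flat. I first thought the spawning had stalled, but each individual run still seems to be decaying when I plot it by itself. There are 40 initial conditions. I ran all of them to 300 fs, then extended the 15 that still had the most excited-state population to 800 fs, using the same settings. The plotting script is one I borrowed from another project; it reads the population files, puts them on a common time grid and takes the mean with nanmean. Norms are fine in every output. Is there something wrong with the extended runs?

Your extended runs are almost certainly fine, and the jump comes from the averaging. After 300 fs, nanmean ignores the 25 finished runs and averages only the 15 you selected for decaying slowly.

- To confirm, count the non-NaN values at each time, which should drop from 40 to 15 at the jump.
- The best fix is to restart the other 25 and run them to 800 fs. Any with negligible excited population can simply be padded with their final value.
- Meanwhile, show the full average only to 300 fs, or bracket the tail by setting the missing runs to zero and to their last values, assuming no repopulation. Always divide by 40.

Refit any lifetimes taken from the old curve, since they will be too long.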